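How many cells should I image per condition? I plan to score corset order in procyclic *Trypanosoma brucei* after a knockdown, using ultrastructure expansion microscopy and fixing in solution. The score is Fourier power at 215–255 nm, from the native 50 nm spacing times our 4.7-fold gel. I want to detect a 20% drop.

**Best answer:** Flattening on glass is the usual worry, but fixing in solution largely preserves shape. Look instead at your window, which assumes that a number measured on one thing describes another. Such forecasts lean toward their source. HIV antibodies, for instance, suggest too much immune rejection of other antibodies in macaques, possibly because they are unusually mutated.

Your source is the gel, and it puts the window too low. You would mostly score background, and could miss real disorder with any number of cells.

Corset microtubules lie about 300 nm apart, an apparent sixfold expansion, even when cell length and axonemes agree with the gel, probably because composition affects swelling. First search 190–470 nm in ten flat patches per condition. Centre the window on the measured mean, starting from roughly 240–380 nm, then calculate your sample size from the variance of that score.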